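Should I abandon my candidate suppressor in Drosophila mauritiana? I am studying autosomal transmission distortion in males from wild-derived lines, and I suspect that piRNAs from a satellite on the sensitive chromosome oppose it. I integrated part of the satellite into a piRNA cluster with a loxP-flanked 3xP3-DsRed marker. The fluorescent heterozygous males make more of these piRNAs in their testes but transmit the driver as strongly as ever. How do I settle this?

The standard routine is to select transformants, verify overexpression and count offspring. Its weakness is that the marker's strong promoter stays in the cluster, where it can mask the insert's effect. The RNAs may be detectable yet inactive, which neither deeper sequencing nor larger crosses can rule out. The evidence is limited to one construct in one cluster, with no tested mechanism, so treat this as a precaution worth taking.

1. Remove DsRed, which is the step that matters most. Cross to a Cre source, recover nonfluorescent insertion chromosomes, and cross Cre out. If Cre is unavailable in your species, delete the marker by editing. Use PCR to establish that it is absent and the satellite fragment remains.

2. Put the parental, marked and marker-free chromosomes in the same background. Sequence testis small RNAs from each assayed genotype. Inspect the host cluster as well, since an insertion can lower its output. A marker-free empty insertion controls for that.

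3. Score at least ten males per genotype. Obtain w, the ratio of driver to non-driver offspring, from heterozygous mothers, in which sperm killing cannot operate. For each father with D driver and N non-driver offspring, calculate viability-corrected transmission as D/(D + wN).

4. Increase the RNAs from the native satellite. Kipferl knockout is a candidate, but its effect on testis piRNAs is unsettled even in D. melanogaster. Ovary data and transcript RT-qPCR will not do. Require replicated small RNA sequencing that shows a rise in testes of your assayed genotype. Because other repeats also respond, use this only alongside the insertion.

5. Try several driver haplotypes. Check whether each depletes the RNAs relative to a non-driver with matched repeat copy number, since one that does not may ignore the extra supply.

If drive weakens only after excision and the native manipulation agrees, the marker probably hid your suppressor. If the marker-free allele raises the RNAs without changing drive, reject the candidate for that dose and haplotype only.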